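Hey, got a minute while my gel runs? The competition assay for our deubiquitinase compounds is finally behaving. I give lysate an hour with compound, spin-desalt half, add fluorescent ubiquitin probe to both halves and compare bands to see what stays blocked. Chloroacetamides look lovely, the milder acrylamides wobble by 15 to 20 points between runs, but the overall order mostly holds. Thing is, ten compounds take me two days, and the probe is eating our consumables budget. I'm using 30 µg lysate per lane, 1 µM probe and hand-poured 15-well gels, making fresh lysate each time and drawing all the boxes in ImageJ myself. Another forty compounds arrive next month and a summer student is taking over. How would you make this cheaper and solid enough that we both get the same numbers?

I'd move the ranking to a ubiquitin-rhodamine 110 plate assay with recombinant enzyme, if available, using 100-fold jump dilution to test recovery. Then save lysate gels for the best few. For those, or if you need lysate throughout:

- Freeze one large lysate batch in single-use aliquots to remove preparation differences.
- Titrate probe from 0.1 to 0.5 µM and try 10 to 15 µg lysate in half the volume.
- Fix temperature, reductant and timings, since partial acrylamide labelling is sensitive to all three. Keep the probe step short, as it displaces reversible binders.
- Use 26-well precast gels and a desalting plate for throughput.
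- Save an ImageJ box template, normalising to total protein and each gel's matching DMSO control.

Before handover, run the same three compounds independently, and keep one middling acrylamide on every gel to catch drift. Mild acrylamides may need hours to become irreversible, so before calling one reversible, compare recovery after 1 and 12 hours with compound, provided equally aged DMSO controls stay active.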